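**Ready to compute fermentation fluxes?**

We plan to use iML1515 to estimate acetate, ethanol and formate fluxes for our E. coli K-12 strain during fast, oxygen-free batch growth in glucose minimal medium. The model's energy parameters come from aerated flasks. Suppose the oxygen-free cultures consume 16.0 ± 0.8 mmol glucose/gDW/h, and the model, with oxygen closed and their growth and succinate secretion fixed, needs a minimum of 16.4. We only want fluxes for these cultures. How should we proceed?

**Best answer**

Go ahead with the parameters you have.

Carrying aerobic ATP maintenance into an anaerobic model can cause trouble. In NCM3722 derivatives on glucose minimal medium, modelled with iML1515, total fitted maintenance climbs to roughly 70 mmol ATP/gDW/h in fast aerobic growth. Without oxygen it is about 20 and hardly changes with growth rate. Where that gap applies, the aerobic values make the model ferment too much glucose, and both maintenance terms need refitting to anaerobic data.

Results differ between labs, though, so the deciding check is whether your own values predict glucose uptake in a fast anaerobic culture. Your question contains exactly that comparison. The prediction of 16.4 is 0.4 above the measurement, inside your error of 0.8. It also concerns the very strain, medium and growth rate you want to describe, so whatever causes the gap elsewhere has no bearing on your decision.

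Run the calculation as usual:

1. Leave the growth-associated ATP term in the biomass reaction and the non-growth-associated ATPM bound unchanged.
2. Set the exchange bounds to match your medium, with oxygen uptake at zero.
3. Fix growth and succinate secretion at their measured values.
4. Minimise glucose uptake, confirm that you recover 16.4 mmol/gDW/h, and hold uptake at that optimum.
5. Minimise total flux to obtain one representative solution, and read off acetate, ethanol and formate secretion.
6. Run flux variability analysis on those three exchanges under the constraints from steps 2 to 4, since several flux patterns may share the same optimum.
7. Repeat at the ends of your growth and succinate error ranges to see how much the answers move.

In your methods, give the source of the maintenance values and the predicted and measured uptake. Then report the fluxes for this condition using your aerobic parameters.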